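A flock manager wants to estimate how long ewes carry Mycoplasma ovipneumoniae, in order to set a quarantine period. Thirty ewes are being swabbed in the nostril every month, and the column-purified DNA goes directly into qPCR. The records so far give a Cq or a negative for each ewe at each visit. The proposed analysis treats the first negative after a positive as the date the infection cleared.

Write neat Cq = C + I, where C reflects target quantity and I is delay from inhibition surviving extraction. Tenfold dilution gives C + 3.3 + i, where i is the remaining delay. Dilution therefore wins whenever I − i exceeds 3.3.

A large I erases detection and mimics clearance. Run every extract both ways and accept either specific signal. Positives may multiply severalfold, though evidence is limited, so count your rescues.

Dilution cannot supply missing target, and nasal swabs can still miss most carriers. Judge clearance from nasopharyngeal swabs, which collect more target, less background DNA and less inhibition.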